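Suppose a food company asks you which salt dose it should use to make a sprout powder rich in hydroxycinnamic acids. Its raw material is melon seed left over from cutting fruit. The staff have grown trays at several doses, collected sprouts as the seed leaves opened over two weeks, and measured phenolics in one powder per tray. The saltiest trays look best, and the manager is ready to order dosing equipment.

Most of us would choose the dose with the richest powder, but that confuses changing the sprouts with changing which sprouts are in the powder. Slow melon sprouts can hold several times the hydroxycinnamic acids of quick ones at the same stage, a gap larger than mild salt usually produces. Salt can also make more of them slow. The company might gain more simply by keeping its second picking apart.

So ask for another run, with early and late cohorts dried, weighed and extracted separately for every tray. Fit dose, cohort and their interaction, treating tray as random, and compare doses within each cohort. The best dose for one may do little for the other.

Now rebuild the powder on paper as C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late fraction of dry mass. Substitute the unsalted trays' w. Whatever advantage disappears came from the changed mixture.

This rests on little evidence, and cultivars vary, so use the company's own seed before anyone buys equipment.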